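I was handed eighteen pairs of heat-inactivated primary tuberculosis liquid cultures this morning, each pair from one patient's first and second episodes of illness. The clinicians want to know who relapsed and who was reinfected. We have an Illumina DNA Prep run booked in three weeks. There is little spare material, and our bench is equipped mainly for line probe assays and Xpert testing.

Each answer needs two good genomes, so one failed extraction costs me a patient. My instinct is to dismiss our GenoLyse kit, since tagmentation needs the double strands that alkali separates. But that prediction is wrong: precipitated, bead-cleaned extracts can sequence comparably to CTAB. The evidence is modest, so I'll first try expendable cultures, some of them scanty.

After saline washing and DNase, I'll lyse with a ten-minute 95°C step and spin at 21,000 × g for ten minutes. Then 190 µL of supernatant gets 19 µL of 3 M sodium acetate, 1 mL of cold absolute ethanol and an hour at −20°C. I'll pellet it at 4°C for ten minutes, wash in 70% ethanol, dry it, add 20 µL of water and purify with matching AMPure XP volume.

I mustn't assume any buffer will do. Xpert buffer could show me abundant DNA and leave me without libraries. A mycobacterial PCR of around 600 bp will be my early warning. Only when library concentration, fragment size, mapping and depth look sound will I commit the paired cultures and count their SNP differences.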